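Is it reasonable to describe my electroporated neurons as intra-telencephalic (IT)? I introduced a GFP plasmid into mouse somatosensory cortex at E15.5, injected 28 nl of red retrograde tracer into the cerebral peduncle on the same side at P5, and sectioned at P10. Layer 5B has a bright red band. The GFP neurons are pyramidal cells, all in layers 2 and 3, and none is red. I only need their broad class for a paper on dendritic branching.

Your cells were labeled at E15.5 and all sit in layers 2 and 3, which settles the matter. Pyramidal neurons in those layers of normal mouse somatosensory cortex belong to the IT class, while extra-telencephalic neurons lie in layers 5 and 6 and are generated earlier.

A lack of peduncle tracer becomes misleading when you are dividing up deep-layer neurons, especially across birth dates. An injection of that size mainly picks up cells born at E13.5 and misses the non-callosal E12.5 population. Calling all the leftovers IT can then turn the apparent birth order around. For that question, you would saturate the corpus callosum with tracer at P5 to identify IT neurons before their transient axons disappear.

Your sample contains none of those early deep-layer cells, so further surgery is unnecessary. Call the neurons layer 2/3 IT on the basis of position, morphology and electroporation age, and mention the absence of red label as consistent with that identity. Show the layer boundaries with a nuclear counterstain and carry on with the dendritic analysis.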